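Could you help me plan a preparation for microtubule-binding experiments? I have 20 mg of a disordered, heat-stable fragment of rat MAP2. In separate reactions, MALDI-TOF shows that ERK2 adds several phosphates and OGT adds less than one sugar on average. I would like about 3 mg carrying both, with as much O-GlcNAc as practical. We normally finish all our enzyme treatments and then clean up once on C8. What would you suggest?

Enrich the glycosylated fragment before it ever sees ERK2. With the related protein tau, C8 selects sugar-rich molecules beforehand but fails to do so after phosphorylation. A single final cleanup could therefore leave you near your present low occupancy. For tau, prior phosphate helps OGT only moderately, and prior sugar scarcely alters total phosphorylation.

That behavior is not established for MAP2, so begin with a small portion.

1. Borrow the tau conditions of about 0.8 mM protein, 10 µM OGT and 10 mM UDP-GlcNAc, held at pH 7.6 and 31°C for three days.

2. Heat, clarify and fractionate finely on C8. Calculate sugars as (fraction mass − unmodified mass)/203 Da, and look for a trend through the peak.

3. Treat a desalted, sugar-rich fraction and unglycosylated fragment with ERK2. Compare their phosphate counts, allowing 80 Da each.

If enrichment works and the counts agree, scale up. Remove the acid from the weak fractions, give them another round of OGT and C8, and merge the good pools. Phosphorylate those last and retain the entire product.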